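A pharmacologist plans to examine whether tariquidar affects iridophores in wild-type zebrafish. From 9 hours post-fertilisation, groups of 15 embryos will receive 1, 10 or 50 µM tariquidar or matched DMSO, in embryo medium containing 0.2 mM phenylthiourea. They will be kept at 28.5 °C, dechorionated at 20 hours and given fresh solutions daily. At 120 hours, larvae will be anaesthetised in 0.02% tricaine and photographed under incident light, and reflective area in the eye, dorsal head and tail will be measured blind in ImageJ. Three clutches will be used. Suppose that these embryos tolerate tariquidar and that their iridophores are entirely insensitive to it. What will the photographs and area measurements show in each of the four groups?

Phenylthiourea stands out, because it is a pigmentation blocker being used in a study of pigment cells. However, it works by inhibiting tyrosinase and hence melanin synthesis, whereas iridophores reflect light from guanine crystals, which do not require that enzyme. At the standard 0.2 mM, iridophores still develop and shine. Removing melanin changes the background and can expose more reflective surface, but all four groups share that change, so it will not create a difference between them.

The DMSO controls and the 1, 10 and 50 µM tariquidar groups will therefore look alike at 120 hours. Larvae will be pale and largely free of black pigment, with bright silvery or golden eyes and reflective spots along the dorsal midline and in the tail stripes. The eye will give the largest reflective area, with much smaller values for the dorsal head and tail. Within each region, measurements will overlap across the four groups, with ordinary variation among larvae and clutches and no trend with dose.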